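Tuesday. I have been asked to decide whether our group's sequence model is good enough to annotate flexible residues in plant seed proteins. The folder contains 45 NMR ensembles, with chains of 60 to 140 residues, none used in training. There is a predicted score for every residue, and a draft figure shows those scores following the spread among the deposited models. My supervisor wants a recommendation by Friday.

What else could draw that figure? Anything that finds loops could, since they usually spread more than helices and strands. Adjusting for disorder would leave the ordered loops to do the same job. My recommendation has to rest on whether we beat a crude loop finder.

First I need reference profiles. I will superpose the models in sliding ten-residue windows and average each residue's RMSD over the windows containing it, so rigid-body motion drops out.

Next comes the opponent, which is PSIPRED output recoded as helix = 1, strand = 2 and coil = 3. I must use predicted states, because observed ones would give it information our model lacks. I will also run a disorder predictor and DynaMine, taking 1−S² for the latter.

Every method gets one Spearman correlation per protein. With only three levels there will be many ties, so I will assign average ranks and take their Pearson correlation.

The deciding quantity is d = ρ(ours) − ρ(rule) for each protein. I will report the median correlations, median d and a Wilcoxon signed-rank test. Even established predictors can fail here. If our lead is not significant, I will say we have shown nothing beyond secondary structure. Any partial correlations must control for it too.

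For a realistic target, I will run CABSflex on one model per ensemble and score it the same way. I expect roughly 0.7, though that guide rests on limited evidence and this run will check it. I will give the fractions reaching 0.6, very good, and 0.7, excellent.

Then I will inspect strongly negative cases for cofactors or disulfides, the latter being common in seed proteins. I will also plot the methods' scores against each other. If they succeed on different proteins, a cross-validated combination is worth trying.

Even a pass only supports ranking local ensemble variability. Sparse restraints also widen ensembles, so amplitudes and timescales would need relaxation data.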